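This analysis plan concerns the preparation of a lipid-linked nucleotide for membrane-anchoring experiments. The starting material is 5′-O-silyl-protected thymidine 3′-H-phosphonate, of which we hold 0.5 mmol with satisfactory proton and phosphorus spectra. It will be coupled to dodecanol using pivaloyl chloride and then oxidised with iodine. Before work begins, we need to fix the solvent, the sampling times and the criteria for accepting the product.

Most chemists would begin with pyridine for both stages, and that is the right choice here. Pyridine causes trouble when phosphorus is attached through the anomeric oxygen of a reactive sugar. It can then displace the activated group to form an N-glycosyl pyridinium salt, which justifies a day-long coupling in 2,6-lutidine. Our compound contains a silylated deoxypentose, but its phosphorus is on the 3′ oxygen, and the anomeric carbon carries thymine. That displacement is therefore unavailable.

We will dry the salt by evaporation from pyridine and couple it with dodecanol in dry pyridine, using about three equivalents of pivaloyl chloride. We will take a ³¹P NMR sample after about ten minutes. Once the monoester is consumed, we will add iodine in aqueous pyridine, quench with thiosulfate when oxidation is complete and purify as usual.

We will accept the product if it shows the expected mass, one phosphodiester resonance without the large one-bond P–H coupling, and proton integrals corresponding to one dodecyl chain per thymidine.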